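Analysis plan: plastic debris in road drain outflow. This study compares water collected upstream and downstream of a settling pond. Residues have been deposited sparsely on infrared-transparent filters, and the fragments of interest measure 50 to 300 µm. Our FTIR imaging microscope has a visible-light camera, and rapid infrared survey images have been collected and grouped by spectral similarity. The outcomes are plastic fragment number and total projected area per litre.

Both outcomes will come from visible-light images, with automatic outlines validated against hand-marked fields. Each fragment will be identified by one longer infrared spectrum near its centre. We will count confirmed plastics, sum their optical areas and divide by the volume filtered.

The rapid surveys will be reported as probable underestimates, especially of area, because clustering leaves weak edge spectra unassigned and can lose whole fragments. Evidence across laboratories is mixed, so we will measure our own recovery by dividing survey area by confirmed optical area in the same fields.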